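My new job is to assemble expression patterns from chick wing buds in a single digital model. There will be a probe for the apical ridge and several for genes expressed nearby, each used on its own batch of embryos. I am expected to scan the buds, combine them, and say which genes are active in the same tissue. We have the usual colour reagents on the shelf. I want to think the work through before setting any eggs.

Each pattern will come from a different embryo. Optical projection tomography records its stain, autofluorescence supplies its anatomy, and landmarks guide a warp onto the reference. So when two genes coincide in my model, I won't actually have seen them together.

That matters most at the ridge. Fgf8 stays within this thin epithelium, yet dark NBT/BCIP signal maps into the mesenchyme at stage 22 and overlaps Shh. If I simply stained everything heavily and intersected the maps, I would report coexpression between separate tissues. Dark stain can block autofluorescence, so lost ridge landmarks might be responsible, as might an already broad signal or coarse mapping. A clear outline is therefore no assurance of a correct boundary.

Here is what I'll do.

1. I'll assign strong ridge probes to fluorescent tyramide, which is the main change. Moderate NBT/BCIP will serve for broad domains where a slightly misplaced edge alters nothing.
2. I'll collect embryos at the reference's stage and put some aside for sections.
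3. I'll leave glutaraldehyde out when fixing the tyramide batch, to minimise autofluorescence.
4. After hybridising the DIG probe, I'll apply peroxidase-linked anti-DIG and develop with an Alexa Fluor 568 tyramide kit. I'll follow its instructions, with volumes increased for whole embryos.
5. I'll scan, place landmarks, warp and threshold, then list every overlap in or beside the ridge. I expect a tighter ridge domain, but warped data still won't reliably distinguish layers in contact.
6. I'll hybridise sections through those positions for both genes and see which layer each occupies.

I mustn't discard every ridge overlap, because some are real. Wnt5a is expressed there with Fgf8, and maps can even miss part of it. When sections put two genes in the same part of one layer, I'll record shared expression. When they put them in different layers, I'll record them as neighbours.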